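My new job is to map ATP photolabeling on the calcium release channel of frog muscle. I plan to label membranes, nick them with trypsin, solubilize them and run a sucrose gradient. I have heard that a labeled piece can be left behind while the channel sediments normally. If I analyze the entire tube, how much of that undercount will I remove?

Above all, I must save input digest and compare it with proportional loads of every fraction and the pellet, labeled with and without competitor. Nicked rabbit RyR1 leaves most of one heavily labeled fragment above an unmoved peak, so frog deserves checking. Searching everywhere addresses the label missed through separation, and my input, which escapes that bias altogether, will show how much that is. Summing each identified fragment's competable signal is a reasonable first attempt at shares, with the total checked against undigested channel. I will count channel fragments wherever they settle.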